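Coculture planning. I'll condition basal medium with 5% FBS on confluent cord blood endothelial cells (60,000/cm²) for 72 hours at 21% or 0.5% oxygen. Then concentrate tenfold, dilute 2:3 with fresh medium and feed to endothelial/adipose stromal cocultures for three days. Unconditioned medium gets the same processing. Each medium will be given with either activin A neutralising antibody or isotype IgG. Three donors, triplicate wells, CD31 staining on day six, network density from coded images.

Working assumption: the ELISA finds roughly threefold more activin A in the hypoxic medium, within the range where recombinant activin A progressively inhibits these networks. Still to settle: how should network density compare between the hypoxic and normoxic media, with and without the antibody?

Could the media differ simply because fewer cells survive at 0.5% oxygen? Confluent monolayers divide little, and endothelial cells rely mainly on glycolysis, so numbers should stay similar over 72 hours. Losing cells would also tend to lower activin A, whereas it rises threefold. Cell number is an implausible explanation, and the cocultures respond to the dose delivered anyway.

Both media are concentrated and diluted equally, which preserves that ratio, and the unconditioned control covers the concentrated serum. Since the doses lie on the sloping part of the inhibition curve, more activin A should mean fewer CD31-positive cords, and more to recover by neutralising it. Comparisons should be paired within the three donors, averaging the triplicates.

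With isotype IgG, network density should therefore be lower in hypoxic than in normoxic medium. Sufficient antibody should raise density modestly in normoxic medium and substantially in hypoxic medium, narrowing the gap, or closing it if activin A accounts for the whole difference.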